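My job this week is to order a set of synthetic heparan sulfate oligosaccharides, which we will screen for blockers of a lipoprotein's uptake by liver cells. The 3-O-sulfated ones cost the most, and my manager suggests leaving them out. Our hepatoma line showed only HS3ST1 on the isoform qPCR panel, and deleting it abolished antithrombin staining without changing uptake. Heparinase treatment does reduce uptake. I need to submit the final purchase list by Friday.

The only probe of the sugar's 3-O-sulfation here was antithrombin, which sees just certain motifs. Negative qPCR cannot exclude the others, and most of the total could still be there. We have shown only that HS3ST1-dependent, antithrombin-binding sites are dispensable, so trimming the order could discard our best blocker.

I will keep pairs that differ only by a 3-O-sulfate, across several motifs, and compare them in binding and uptake competition. A stronger blocker might still owe its advantage to charge.

Evidence on how much survives such knockouts is limited, so I will request measurements on both lines. That means purifying heparan sulfate with a carbon-13 recovery standard, adding labeled 3-O-sulfated standards, digesting with heparin lyases I and II, and adding labeled disaccharides. After 2-aminoacridone tagging, LC-MS/MS must include tetrasaccharides, where many of these sites end up. Each amount is the native-to-standard peak area ratio times the amount of standard. Only structures that vanished can be called unnecessary for uptake. Without those data by Friday, the pairs stay on the order.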